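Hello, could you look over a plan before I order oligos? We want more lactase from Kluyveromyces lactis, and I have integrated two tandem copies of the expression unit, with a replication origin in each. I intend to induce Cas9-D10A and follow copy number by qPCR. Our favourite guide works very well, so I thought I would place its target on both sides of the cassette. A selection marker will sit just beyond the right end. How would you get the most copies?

Keep your favourite target on one side only. Identical strong targets on both flanks can leave a cassette unexpanded, whereas unequal nicks can outperform their summed solo rates.

Build versions with different, weaker targets opposite it. Start with one giving about a third to half of the favourite's solo rate, and include a very weak one, since a guide that barely works alone can still be a valuable partner.

Judge those strengths in the finished constructs. If your marker pushes a target away from the repeats, a normally strong guide may behave weakly there.

For each version, induce triplicate cultures with no guide, each guide alone and both guides for about three days. Divide copies gained by generations, counted by summing log2(final density / initial density) over passages. Take forward the pair with the highest absolute rate, and weaken one side if expansion stalls.

This advice rests on a few pairs in Saccharomyces, so your comparison must show whether it transfers. Finally, check the array with long reads and pick clones by lactase activity.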